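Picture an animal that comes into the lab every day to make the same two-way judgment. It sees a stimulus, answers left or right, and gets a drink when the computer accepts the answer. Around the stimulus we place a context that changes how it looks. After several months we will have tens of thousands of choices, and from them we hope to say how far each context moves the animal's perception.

Put the reward boundary where the animal's perception puts it. If you pay for physical truth, you are paying the animal to cancel its illusion, and over a few dozen sessions it may well oblige. Could you just reward the ambiguous trials randomly, always or never? The errors on the other trials would still fall mainly on one side, so cancelling would still pay.

To find that boundary, train a neutral condition until it is unbiased, and mix it in throughout. Then model rightward choices as λ + (1 − 2λ)Φ((x − P_c − D)/S_c). That is a cumulative normal in stimulus x, with lapses λ, noise S_c, one decision bias D for all contexts, and a perceptual shift P_c that is zero on neutral trials.

Begin with priors from previous sessions and update trial by trial. Reward "right" above the estimated P_c and "left" below. Never add D, or you subsidize a mere habit.

Direct support is thin, and compensation already learned will pass for perception. Test your code on simulated learners, and watch for estimates that dwindle.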